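Magnetic resonance spectroscopy is meant to measure chemicals in living tissue from the positions of their peaks. In mouse lumbar spinal cord, however, the peak customarily assigned to myo-inositol probably comes mostly from glycine, which resonates almost identically. Checking myo-inositol's other resonances helps distinguish them. Whenever two contributors coincide, the familiar one tends to receive credit for both.

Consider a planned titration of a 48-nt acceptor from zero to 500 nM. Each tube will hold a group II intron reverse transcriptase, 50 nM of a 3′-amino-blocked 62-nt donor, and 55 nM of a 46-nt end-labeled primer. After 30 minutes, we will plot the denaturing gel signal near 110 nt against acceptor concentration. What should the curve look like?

The plot takes its meaning from a single position, so it will show the sum of whatever lies there. Band position replaces resonance frequency, donor–acceptor cDNA replaces myo-inositol, and acceptor-free cDNA replaces glycine.

Expect that the curve may begin above zero and lie above true switching. This enzyme is known to jump to other donors, at internal sites or at their blocked ends. Free primer also appears to initiate at template ends, which on this donor would yield about 108 nt. The background need not stay constant, because added acceptor can compete for enzyme. Subtracting the zero point is therefore only approximate.

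Unlike a metabolite with several resonances, each cDNA offers just one band, so the second measurement must come from sequence. At each concentration to be reported, recover the longer regions, amplify without an acceptor-specific primer, and read about 100 independent molecules per region. Plot only the share of signal in which a properly primed, finished donor copy continues into acceptor.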